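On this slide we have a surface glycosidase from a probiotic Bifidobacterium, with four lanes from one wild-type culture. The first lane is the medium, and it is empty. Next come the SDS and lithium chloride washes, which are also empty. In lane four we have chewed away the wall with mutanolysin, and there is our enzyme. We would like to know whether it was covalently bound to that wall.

Think of a button sewn onto a sweater and a burr tangled in it. Both survive the laundry, and both drop out when you unravel the wool. Likewise, cells with no sortase can produce these very lanes, so we have shown only tight association.

To go further, take away the sewing. Remove all sortases or mutate the sorting motif, then compare equal amounts of mutant and parent in every fraction. Enzyme escaping into the mutant's medium or washes supports anchoring. If the lanes match, we still don't know, and we need chemical evidence of the link.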